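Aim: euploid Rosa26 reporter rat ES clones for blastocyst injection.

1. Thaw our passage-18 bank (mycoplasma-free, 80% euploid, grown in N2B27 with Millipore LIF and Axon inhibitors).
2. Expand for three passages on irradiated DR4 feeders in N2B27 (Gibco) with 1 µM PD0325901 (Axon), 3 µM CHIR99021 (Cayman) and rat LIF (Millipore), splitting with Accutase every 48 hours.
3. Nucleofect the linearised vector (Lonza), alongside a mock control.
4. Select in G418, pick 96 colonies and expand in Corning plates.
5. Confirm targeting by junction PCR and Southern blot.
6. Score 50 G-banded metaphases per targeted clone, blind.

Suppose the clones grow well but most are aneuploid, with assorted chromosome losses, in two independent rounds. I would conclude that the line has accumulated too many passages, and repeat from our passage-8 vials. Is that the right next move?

A bank that is 80% euploid should yield roughly four euploid clones in five, unless something changes after thawing. Three passages take six days, or roughly ten doublings. For existing aneuploid cells to rise from 20% to, say, 70%, they would need about a 25% advantage per doubling. A favourable trisomy might manage that, but it would give a recurring karyotype. Assorted losses in two rounds point more towards new segregation errors.

Overspread metaphases can mimic random losses, although that should also have affected the bank's count if preparation was comparable. Nucleofection, G418 and cloning impose stress, but ordinarily leave a useful share of euploid clones. Irradiated mouse feeders should contribute few metaphases, and banding distinguishes them. None of these is a strong explanation for most clones failing.

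The medium does contain a specific change: the bank was grown with Axon inhibitors, whereas your CHIR99021 comes from Cayman. The molecule is nominally identical, but differences in salt form, purity or stock preparation can alter the effective dose. Rat ES cells are sensitive to the degree of GSK3 inhibition, and 3 µM leaves little headroom. Excess inhibition can disturb chromosome alignment while cells continue growing well. Expanding a clone takes roughly twenty doublings, so a 5% error rate per division could leave only about a third of cells euploid, ignoring selection.

Passage-8 cells would undergo those same doublings in that same medium. Age-related instability remains possible, but your result would not distinguish it from a culture problem, and you could spend scarce early vials reproducing the failure.

I would keep the passage-8 vials frozen and first split one passage-18 thaw between Axon and Cayman CHIR99021, holding everything else constant and counting chromosomes at thaw and after a comparable clonal expansion. If only the Axon arm stays euploid, retarget using that material. I am fairly confident that blaming passage number is premature, though only moderately confident that the inhibitor source is responsible.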